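A yeast two-hybrid user would naturally assume that a protein's membrane anchor is dispensable, since this binding test reports from the nucleus. Yet removing the anchor can abolish a real interaction, possibly because it provides a contact surface or aligns the partners.

Likewise, plasma antibodies against one sugar-bearing site on HIV's envelope often escape capture by an isolated envelope subunit, and so get assigned elsewhere. They may prefer the assembled envelope, or its particular sugars. In both cases, a part gives a negative that the whole would contradict.

**Exercise**

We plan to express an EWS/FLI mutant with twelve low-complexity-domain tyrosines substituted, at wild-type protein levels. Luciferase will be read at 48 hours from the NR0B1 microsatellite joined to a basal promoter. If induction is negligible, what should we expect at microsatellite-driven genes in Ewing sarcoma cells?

**Solution**

The repeat, like the anchorless protein or single subunit, has lost its surroundings, and whatever they contribute goes unmeasured. The reporter may therefore understate activity, and expecting no gene activation is unjustified. An EWS mutant can look nearly dead there yet match wild type on the native promoter, possibly through neighbouring factors. Its rescue of endogenous genes can still be partial, though evidence is limited to one mutant.

Test about 1.6 kb of native NR0B1 promoter, including repeat and start site, alongside the isolated repeat. Then deplete endogenous EWS/FLI, express the mutant, and compare many targets with wild-type rescue before calling it inactive.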